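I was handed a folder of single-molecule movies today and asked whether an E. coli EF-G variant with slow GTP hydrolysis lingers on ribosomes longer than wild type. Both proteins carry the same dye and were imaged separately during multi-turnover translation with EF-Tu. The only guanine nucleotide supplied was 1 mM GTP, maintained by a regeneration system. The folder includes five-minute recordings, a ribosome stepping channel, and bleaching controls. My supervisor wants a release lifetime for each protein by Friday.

Long EF-G dwells during translation make me ask whether the nucleotide mix could be setting the clock. That can happen when GDPNP competes with GTP. The factor seems to swap nucleotides while sitting on the ribosome, so extra analog postpones its rescue by GTP and stretches the stall. With that kind of sample, I would need several ratios at a fixed total before calling any lifetime intrinsic.

These reactions contain no analog, though. The hydrolysis defect belongs to the protein, and replacing one GTP with another would leave it just as defective. There is no competition between analog and GTP to untangle, so I can make the standard comparison with the movies I have.

First, I will pick out visits that coincide with a ribosome step and time each from the step to the loss of fluorescence. I will tally visits without a step separately and apply identical selection rules to both proteins.

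Next, I will look through the long events for interruptions, so that I do not join two molecules into one visit. Anything still bound in the final frame will count as censored.

Then I will fit each protein by maximum likelihood. For a single exponential, the lifetime is the sum of all observed durations, including censored ones, divided by the number of events seen to end. I will compare that fit with the survival curve and add a second component only if the data require it.

After that, I will subtract the bleaching rate from each fitted rate and take the reciprocal. If the variant's signal disappears about as fast as the dye bleaches, I can give only a lower bound.

Finally, I will bootstrap over ribosomes to get intervals for both lifetimes and their ratio. Friday's report will give those values at 1 mM GTP.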